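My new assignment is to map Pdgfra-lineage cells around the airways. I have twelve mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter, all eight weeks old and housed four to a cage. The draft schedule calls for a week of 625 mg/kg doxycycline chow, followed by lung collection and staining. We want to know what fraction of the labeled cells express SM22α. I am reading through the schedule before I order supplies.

I should first ask how the drug gets into the animals I want to label. Chow can fall short when labeling has to begin at birth, because the dam eats it and the pups probably receive too little in her milk. For that job I would give each pup 100 mg/kg intraperitoneally at P0, then keep the dam on the medicated food.

These mice are eight weeks old. They were weaned long ago and eat the pellets themselves, so milk plays no part. I have no reason to add injections, and the draft schedule can stand.

I will make the doxycycline chow their only food for the week and check that they are eating and holding their weight. One cage will stay on ordinary food to show background recombination. After collection, I will do the routine efficiency count, which is the share of PDGFRα-positive cells with tdTomato. Then I will answer the actual question by scoring SM22α among the labeled cells around the airways. I can order the chow today.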